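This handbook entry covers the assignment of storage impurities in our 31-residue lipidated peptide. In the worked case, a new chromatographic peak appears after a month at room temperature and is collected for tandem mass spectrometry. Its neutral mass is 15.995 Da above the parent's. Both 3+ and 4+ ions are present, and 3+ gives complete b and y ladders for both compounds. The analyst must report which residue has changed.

1. Keep the 3+ spectra and find where the fragments acquire the extra 15.995 Da. Fragments containing the modified residue carry the added oxygen, so complete ladders locate it.
2. Check that the b and y series identify the same residue, which guards against a mismatched peak.
3. Report the oxidation site without further charge screening. Charge becomes a trap when locating a D-residue, which changes no masses and must be inferred from y²⁺ intensity gains that 4+ may show and 3+ may miss. Here the mass shift supplies the position directly.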